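Seeing normal spore counts, a hurried reader would declare a yeast strain's fluorescent tag harmless. But tags on fission yeast spindle motors can deform the apparatus that separates chromosomes in the first meiotic division. Faulty spindles often finish the job anyway, so counting spores overlooks the damage.

In the parasite Toxoplasma, a kinase can be given a fluorescent tag that allows its destruction on demand. Probably because of its size, the tag can impair gliding beforehand, so destroying the kinase seems not to matter, although other assays respond properly. Each tagged protein passes one test and is wrongly trusted in another.

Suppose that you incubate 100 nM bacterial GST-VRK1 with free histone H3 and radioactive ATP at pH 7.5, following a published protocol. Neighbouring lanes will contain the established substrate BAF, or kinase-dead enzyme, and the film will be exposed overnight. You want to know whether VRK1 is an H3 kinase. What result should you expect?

Once again, a protein with an addition is validated on one task and questioned on another, though the addition may affect each differently.

| Part | Yeast | Parasite | This assay |
|---|---|---|---|
| Addition | Fluorescent protein | Fluorescent degradation tag | GST |
| Reassurance | Spore counts | Other assays | BAF labelling |
| Readout at risk | Meiotic spindles | Gliding | H3 labelling |
| Wrong inference | Spindles are typical | Kinase is dispensable | VRK1 readily modifies H3 |

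The comparison locates the risk without giving its direction. The first two proteins lose function, whereas GST-VRK1 preparations are known to gain an activity, by an unsettled mechanism.

Expect labelled H3, labelled BAF and an empty kinase-dead lane. This convincing pattern cannot establish intrinsic activity, because removing GST can erase the H3 band and leave the established substrate's intact.

To answer the question, add three forms: cleaved enzyme cleared of GST and protease, a mock-treated portion of that batch, and His-tagged VRK1. Test each on both substrates at equal molarity and exposure, within the linear range. Credit VRK1 itself only if H3 signal divided by BAF signal stays similar across forms.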